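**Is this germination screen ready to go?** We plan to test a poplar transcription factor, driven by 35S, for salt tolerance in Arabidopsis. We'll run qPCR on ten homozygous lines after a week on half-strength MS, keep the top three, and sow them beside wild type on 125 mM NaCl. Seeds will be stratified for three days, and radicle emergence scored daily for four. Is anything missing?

**Best answer:** You are choosing your material in one environment and testing it in another. A ranking only carries over if the treatment leaves the ranked quantity alone, and a treatment that reaches into a cell's regulation may not.

Here the quantity is transgene RNA. Salt can alter both how fast it is made and how long it survives, so your top three could have little left while they germinate. A protective gene would then look useless. Nobody knows how common this is, but a strong 35S signal on normal medium doesn't rule it out.

Add one step before discarding any lines. Sow all ten and wild type with and without 125 mM NaCl, with at least three independent pools per condition, and harvest at 48–72 hours. Subtract the mean Ct of salt-stable reference genes from the transgene Ct to get ΔCt. Keep the three lines with the lowest ΔCt on salt, and report how much of its control expression each retains alongside its germination.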